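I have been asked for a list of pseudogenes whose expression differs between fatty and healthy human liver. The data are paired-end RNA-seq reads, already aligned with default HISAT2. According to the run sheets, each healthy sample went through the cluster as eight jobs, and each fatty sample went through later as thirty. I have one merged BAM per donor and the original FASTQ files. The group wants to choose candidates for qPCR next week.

Normally I would count unique reads and test for differences, but here “unique” may mean different things in the two groups. Each HISAT2 job learns its own splice sites, and these seem mainly to reveal extra placements. Smaller jobs miss more alternatives, so some ambiguous reads pass as unique. The overall excess might be only about one percent, but it follows diagnosis exactly and could concentrate in pseudogenes that resemble their parent genes. Matching alignment rates would not reveal it.

My priority is therefore to realign every donor the same way, ideally with one multithreaded process each.

I don't know the effect on individual genes, so I will also run one donor whole, in eight pieces and in thirty. For unique reads, secondary alignments and candidate gene counts, I will calculate 100 × (merged − unsplit) / unsplit. Then I will match unique reads by name and mate, count changed positions, and compare mismatch rates. Any candidate that moves with job count alone needs inspection before we order primers.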